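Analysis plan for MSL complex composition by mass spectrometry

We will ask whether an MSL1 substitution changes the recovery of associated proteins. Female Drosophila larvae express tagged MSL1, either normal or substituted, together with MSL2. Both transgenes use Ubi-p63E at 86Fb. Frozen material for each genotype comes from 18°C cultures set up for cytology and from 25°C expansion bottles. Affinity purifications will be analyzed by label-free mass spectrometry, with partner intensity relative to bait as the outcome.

Material from the two temperatures will be processed separately. Ubi-driven MSL1 and MSL2 can reach higher levels at 18°C, contrary to expectations drawn from GAL4/UAS. Pooling by genotype could therefore mix doses. Normalizing to bait would not solve this, because higher concentrations in the animal can favor assembly of a weakened complex.

The primary contrast will be substituted versus normal MSL1 at 25°C, with copy number held equal. The same contrast at 18°C will be reported separately.

Because support for the temperature effect comes from a single genotype and gives no firm magnitude, we will measure it in our inputs. Stage-matched extracts will be immunoblotted for both proteins alongside a twofold dilution series, with wild-type males as the endogenous reference. For each independent pair of cultures, R will be the loading-corrected signal at 18°C divided by that at 25°C. A confidence interval for log R entirely above zero will count as support for an increase.

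An interaction retained only in the cool cultures will be described as possibly dependent on dose.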